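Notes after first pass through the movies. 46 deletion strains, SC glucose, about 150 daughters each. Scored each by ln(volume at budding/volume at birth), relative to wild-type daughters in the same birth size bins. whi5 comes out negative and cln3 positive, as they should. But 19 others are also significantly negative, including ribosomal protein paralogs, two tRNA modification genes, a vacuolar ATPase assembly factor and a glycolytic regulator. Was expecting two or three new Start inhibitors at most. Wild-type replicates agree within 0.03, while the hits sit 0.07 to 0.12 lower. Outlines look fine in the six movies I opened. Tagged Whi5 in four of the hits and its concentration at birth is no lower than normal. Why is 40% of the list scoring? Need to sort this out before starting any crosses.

My score is probably picking up slow growth. For exponential growth, ln(volume at budding/volume at birth) equals growth rate times G1 duration. Daughters born the same size spend about equally long in G1 even when growing moderately slower, so a slow grower scores negative with normal Start timing. If wild type scores 0.4, growing 25% slower over the same G1 gives a deficit of 0.10, right in my range. The translation and metabolism genes fit, as does normal Whi5, while the tight replicates and clean outlines argue against measurement error.

I can check most of this in the existing movies:

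1. Rescore on G1 minutes: subtract the wild-type median from the mutant median in each shared birth size bin, then average. Losing an inhibitor should shorten G1 beyond the spread of wild-type replicates, while simple slow growers should sit near zero. Do all 46, since slow growth can also hide real delays in the volume score.
2. Fit each daughter's G1 growth rate from ln(volume) against time, then plot the old score against mean rate. I expect most of the 19 to follow one trend, with whi5 below it and cln3 above.
3. Time Whi5 nuclear exit in the four tagged strains, since budding also includes the delay after Start.

I can only count on timing being independent of growth rate at doubling times of roughly 85 to 125 minutes, and mutations may not act just like poorer food. I'll film wild type on carbon sources spanning my hits' rates and check that the curves of G1 duration against birth size coincide. Crosses can wait for strains that still pass Start early after rescoring, in an independent movie too. Those go to whi5 and cln3 first.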